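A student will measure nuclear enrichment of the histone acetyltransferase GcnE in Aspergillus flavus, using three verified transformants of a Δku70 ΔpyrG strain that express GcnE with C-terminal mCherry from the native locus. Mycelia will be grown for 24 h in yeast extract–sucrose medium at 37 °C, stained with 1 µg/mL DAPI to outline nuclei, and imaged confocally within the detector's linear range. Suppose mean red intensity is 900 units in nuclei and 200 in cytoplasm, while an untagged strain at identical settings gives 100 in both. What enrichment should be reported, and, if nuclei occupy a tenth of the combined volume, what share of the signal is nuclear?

I'll start with what the red channel counts: mCherry photons, plus autofluorescence, detector offset and any spill from DAPI. If no fusion protein were present, I would expect what the untagged strain shows, 100 units everywhere. DAPI spill could mimic nuclear enrichment, but it would raise the nuclei in the identically prepared control too, and they are no brighter than the cytoplasm. That leaves 800 units of specific signal in nuclei and 100 in cytoplasm.

Next I wonder whether the C-terminal tag disrupts GcnE, so that I am looking at a defective protein. To change these numbers, it would have to alter nuclear import, retention or stability substantially. Expression from the native locus avoids overloading the protein's partners, and strong nuclear accumulation is what I would expect of a histone acetyltransferase. Localisation doesn't prove catalytic activity, and three transformants would share any tag defect, but nothing here suggests one. Normal growth and conidiation would be an easy confirmation, since losing GcnE markedly impairs both.

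I also consider cleaved mCherry, which would fluoresce just as well and spread through both compartments. It could account for some of the cytoplasmic signal, but it could not produce the nuclear accumulation. It would make the enrichment of intact protein somewhat higher than measured, and I have no evidence of cleavage that would justify adjusting the figure.

I would report an eightfold nuclear enrichment of GcnE–mCherry, from (900 − 100)/(200 − 100), since the raw ratio of 4.5 is compressed by background. Weighting by volume, the nuclei contribute 800 × 0.1 = 80 and the cytoplasm 100 × 0.9 = 90. The nuclear share is therefore 80/170, or about 47% of the background-corrected signal. The protein is much more concentrated in nuclei, although just over half the signal lies in the much larger cytoplasm.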